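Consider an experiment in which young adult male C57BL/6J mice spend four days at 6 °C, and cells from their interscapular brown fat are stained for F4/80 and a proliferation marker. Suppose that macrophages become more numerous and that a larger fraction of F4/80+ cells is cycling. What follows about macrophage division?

The pooled cycling fraction is wm + (1 − w)d, where w is the macrophage share of the gate, m is their cycling fraction, and d is that of its other cells. It can rise with m unchanged. In this tissue, macrophages accumulate while immune proliferation transcripts lie mostly in dendritic cells, including a monocyte-derived subset expressing the F4/80 gene. That subset likely contributes through d, though its surface F4/80 isn't established. Therefore, identify cell types by single-cell RNA sequencing, overlay Birc5 and Mki67, and claim macrophage division only for cycling cells identified as macrophages.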